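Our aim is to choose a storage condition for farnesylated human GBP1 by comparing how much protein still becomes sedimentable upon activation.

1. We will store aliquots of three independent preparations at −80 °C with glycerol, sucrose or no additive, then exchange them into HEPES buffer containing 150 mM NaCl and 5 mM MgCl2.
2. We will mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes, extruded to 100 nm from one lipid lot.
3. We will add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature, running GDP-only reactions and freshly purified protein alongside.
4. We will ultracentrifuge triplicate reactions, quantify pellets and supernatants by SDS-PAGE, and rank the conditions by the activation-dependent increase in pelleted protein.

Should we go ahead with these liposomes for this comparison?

GDP with aluminum fluoride should release GBP1's farnesyl tail, and the activated protein then has two ways into the pellet. It can coat the liposomes, or it can bury its tails in polymers of its own, which can sediment without lipid. At 10 µM I would expect both to be possible, and the gel cannot distinguish them.

That would worry me if the aim were to measure membrane binding. Here, though, the aim is to compare how much protein still becomes sedimentable upon activation. Both routes require nucleotide binding, the associated conformational change and an intact farnesylated end, so both count as the competence that storage should preserve.

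Protein that aggregated during freezing would also pellet, but it should do so with GDP alone, so the subtraction removes it. Protein that lost its tail through proteolysis should stay soluble and correctly lower the score. Some aggregates may disappear during buffer exchange, which means the ranking describes the quality of the recovered protein, a reasonable basis when every reaction is set to 10 µM.

I also wonder whether active protein could remain in the supernatant on small vesicles, since bare 100 nm liposomes can pellet incompletely. However, the reaction contains about 0.7 mg/ml protein against 0.5 mg/ml lipid, so coated vesicles should be considerably denser than the buffer and sediment readily in an ultracentrifuge. The membrane surface could approach saturation, but surplus active protein can still polymerize, making a hard ceiling on the signal unlikely.

Glycerol or sucrose carried into the spin could alter density and viscosity, but the exchange step deals with that. Folch fraction I varies in composition, but a single lot holds this constant across conditions. Fresh protein shows what response is attainable, and three preparations show whether a difference survives batch variation.

I am fairly confident that this design will reveal any practically important difference among the storage conditions. I would go ahead with these liposomes as planned.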